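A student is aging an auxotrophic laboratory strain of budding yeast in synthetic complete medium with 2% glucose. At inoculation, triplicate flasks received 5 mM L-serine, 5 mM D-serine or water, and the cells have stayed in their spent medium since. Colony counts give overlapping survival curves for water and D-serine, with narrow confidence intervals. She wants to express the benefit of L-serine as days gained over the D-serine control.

Begin with what determines each flask's mean lifespan. Water gives the baseline, U. Each supplement adds its own effect, so L = U + a and D = U + b. The student wants a, and her proposed subtraction gives

L − D = a − b.

This equals the full benefit when b is negligible. That condition can fail at about 10–30 mM, where D-serine can prolong survival even though it cannot replace L-serine as a nutrient. Subtracting it would then remove part of the answer.

Her dose is 5 mM, at which no D-serine benefit is expected in these conditions, and her water flasks confirm that b is close to zero. Hence L − D ≈ a, and her calculation is sound.

She should normalize each flask's counts to its first stationary-phase count and take the area under the complete survival curve as its mean lifespan from that day. She can then subtract the D-serine average from the L-serine average and report the days gained at 5 mM, with a confidence interval based on flasks as replicates.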